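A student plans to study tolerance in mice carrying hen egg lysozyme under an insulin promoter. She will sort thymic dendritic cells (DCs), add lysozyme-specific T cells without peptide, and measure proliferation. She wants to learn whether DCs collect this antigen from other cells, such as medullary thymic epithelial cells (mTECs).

**Would proliferation demonstrate collection?** No, because the DCs might make lysozyme. Among insulin-promoter ovalbumin lines, RIP-OVAhi shows transcripts only in mature mTECs, whereas RIP-mOVA shows them in several antigen-presenting subsets. Whether other transgenes behave similarly is unknown.

**What should she measure first?** She should run lysozyme RT-qPCR on sorted DCs and mature mTECs, including no-reverse-transcriptase and nontransgenic controls and an epithelial carryover marker.

**What can she then conclude?** With clean controls and positive mTECs, transcript-negative DCs that present have acquired antigen. If DCs carry transcript, she must exclude sense expression or change lines before claiming transfer.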